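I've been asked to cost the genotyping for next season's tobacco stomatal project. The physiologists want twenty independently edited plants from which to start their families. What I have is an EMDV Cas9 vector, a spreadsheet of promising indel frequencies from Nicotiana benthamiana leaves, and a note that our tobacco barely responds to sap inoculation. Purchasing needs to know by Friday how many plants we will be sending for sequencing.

My count depends on editing in tobacco, so delivery comes first. I'll graft N. benthamiana onto tobacco rootstocks and inoculate the scions after a week's healing. Placing tobacco on top as the sink would probably cut editing to a third. Next, I must halve the leaf frequency to predict edited regenerants, as infected cells seem to make shoots poorly. Assuming 50% in rootstock leaves, I need 20 ÷ 0.25 = 80 plants, so I'll quote for 100. These ratios have little evidence behind them, and I'll revise the order after sequencing our rootstocks.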